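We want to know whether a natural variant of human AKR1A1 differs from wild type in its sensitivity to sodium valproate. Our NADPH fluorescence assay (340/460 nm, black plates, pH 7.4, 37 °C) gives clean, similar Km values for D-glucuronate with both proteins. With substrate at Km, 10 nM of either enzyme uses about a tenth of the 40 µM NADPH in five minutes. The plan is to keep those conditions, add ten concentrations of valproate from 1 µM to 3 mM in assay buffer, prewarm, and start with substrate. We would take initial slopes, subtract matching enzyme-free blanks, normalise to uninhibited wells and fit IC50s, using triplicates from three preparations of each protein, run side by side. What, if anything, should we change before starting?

Using a tenth of 40 µM NADPH means making about 4 µM product in five minutes, or 400 turnovers per enzyme molecule. That is comfortably steady state, and glucuronate at its Km should barely be depleted.

Valproate first goes into buffer, where its sodium salt should stay dissolved at 3 mM. At pH 7.4 it is almost entirely ionised, so I expect little evaporation or loss to plastic, and this concentration is too low for micelles or much change in ionic strength. Binding to 10 nM enzyme cannot appreciably deplete even the lowest dose.

During prewarming, some NADPH may decay, but the matching blanks account for its background loss during the read. The variant might be less stable, although clean kinetics under these conditions give me no reason to suspect that, and normalising each preparation removes modest differences in active enzyme.

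Once substrate arrives, valproate may bind preferentially to the enzyme carrying oxidised cofactor, making the IC50 depend on substrate concentration. Both proteins have similar Km values and will be tested at Km, so the comparison is fair, provided I read it as sensitivity under these conditions. Accumulating NADP should have little influence on initial slopes at such low conversion.

The remaining NADPH then becomes a fluorescence reading. Valproate has no meaningful absorbance at either wavelength, and the modest inner filtering by NADPH is shared across wells. Ten logarithmically spaced doses give steps of about 2.4-fold, which should resolve a midpoint in the tens to hundreds of micromolar.

I would run the experiment as planned. In the analysis, I would fit one IC50 per preparation and compare their logarithms, so that the triplicate wells are not counted as independent evidence. I am fairly confident that this will reveal a substantial difference in sensitivity if one exists, though three preparations may leave a small shift unresolved.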